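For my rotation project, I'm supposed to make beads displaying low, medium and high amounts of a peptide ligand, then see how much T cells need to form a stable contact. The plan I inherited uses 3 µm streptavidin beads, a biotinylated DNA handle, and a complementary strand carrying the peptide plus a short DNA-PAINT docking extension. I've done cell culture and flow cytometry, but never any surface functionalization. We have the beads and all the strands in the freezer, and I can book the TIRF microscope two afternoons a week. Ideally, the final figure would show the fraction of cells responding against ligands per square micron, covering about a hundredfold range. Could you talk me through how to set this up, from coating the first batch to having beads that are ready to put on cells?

I'd saturate the beads with handle, titrate the peptide strand, and measure the resulting densities. Try 1, 3, 10, 30 and 100 ligands/µm², plus handle-only and saturated controls, since three levels can miss the threshold. Measure the saturated beads first: this coating can leave imager-accessible sites far below nominal capacity, so your top level may be near the ceiling.

Wash 10 million beads per condition three times in PBS with 0.05% Tween-20. Rotate for 30 minutes in 100 µL of 1 µM handle with 0.5 M added NaCl, then wash three times. Each bead has about 28 µm² of surface, so 100 ligands/µm² needs roughly 0.5 nM peptide strand in 100 µL, assuming complete capture. Dilute from there in low-bind tubes, add beads while vortexing for even coating, and rotate for two hours. Wash into sterile, detergent-free PBS with 1% BSA, recount, refrigerate and use within days.

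Check uniformity by flow with a labeled strand that binds the docking extension stably, although the lowest levels may disappear into autofluorescence. Use your TIRF afternoons to count DNA-PAINT binding events over whole beads, with inclined illumination and an astigmatic lens, since TIRF reaches only the bottom. Start near 0.5 nM imager for 30 minutes and dilute if spots overlap. Convert events to sites with a kinetic simulation calibrated against single docking sites (roughly, events divided by on-rate × concentration × time), and divide by the area actually imaged. Report imager-accessible density, since T cell access may differ.

Pilot one bead per cell for 30 minutes at 37°C in serum-free medium to limit nucleases, then shift the range if needed. If your peptide is a TCR antigen, it must be presented on MHC, and stable contacts usually benefit from a fixed amount of ICAM-1.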